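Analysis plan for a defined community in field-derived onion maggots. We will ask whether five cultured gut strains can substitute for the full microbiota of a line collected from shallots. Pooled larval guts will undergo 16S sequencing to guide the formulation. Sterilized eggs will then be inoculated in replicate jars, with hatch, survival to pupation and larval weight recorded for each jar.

Strain ratios will follow DNA read shares, rescaled to total 100%. In this host, roughly DNA-based mixtures sustain normal survival, whereas roughly RNA-based mixtures perform worse than no bacteria. Because laboratories report differing DNA and RNA comparisons, we will verify our formulation against natural-community and germ-free jars.

Survival and weight will determine acceptance. Hatch will not, as it remains normal under harmful mixtures. Survival below the germ-free level will be classed as harm. We will accept the community if it matches the natural group on both outcomes, and otherwise reformulate it.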